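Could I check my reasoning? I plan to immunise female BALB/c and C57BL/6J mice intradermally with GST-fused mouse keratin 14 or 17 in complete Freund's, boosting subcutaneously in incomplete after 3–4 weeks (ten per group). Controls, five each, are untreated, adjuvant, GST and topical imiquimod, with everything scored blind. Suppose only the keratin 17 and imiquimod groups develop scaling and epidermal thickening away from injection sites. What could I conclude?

Let me start with what each group accounts for. Untreated mice give the background, adjuvant alone covers the inflammation from Freund's, and GST alone covers a response to the tag. Imiquimod shows that the mice can develop, and your blinded scorers can recognise, psoriasis-like changes. Lesions away from the injection sites also argue against simple local irritation.

I do wonder about GST, since a foreign carrier can supply T-cell help and make it easier to break tolerance to an attached self protein. But keratin 14 carries the same tag, is a closely related type I keratin, and is given on the same schedule. If attaching GST to a keratin were enough, those mice should develop lesions too. For the fusion itself to be the explanation, it would need to create something unique to the keratin 17 construct that causes distant skin disease without involving recognition of keratin 17. That is a stretch, because mouse skin contains neither the tag nor the junction. GST may help the priming, as the adjuvant does, but the keratin is still what distinguishes the groups.

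I would report incidence and severity separately for each strain. With the pattern you describe, you could conclude that immunisation against keratin 17 under this regimen induces psoriasis-like scaling and epidermal thickening, that keratin 14 does not, and that the result supports keratin 17 as an autoantigen capable of driving skin disease in mice.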